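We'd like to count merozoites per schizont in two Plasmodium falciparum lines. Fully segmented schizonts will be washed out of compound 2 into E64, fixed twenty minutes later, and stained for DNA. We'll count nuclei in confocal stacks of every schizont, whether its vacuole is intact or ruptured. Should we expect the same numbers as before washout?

Your cells will be alive in a drug that acts on egress, and a treatment used to hold a specimen can also shift the events leading up to the block. E64 can make vacuole rupture and poration roughly twice as late. Labs differ on this, so a timing study would need to check it and measure kinetics without E64.

Your samples may well contain more intact vacuoles as a result. But that could bias a count only if nuclei were still dividing, or if you selected cells by egress stage. Segmentation is already complete, and you're including both stages. Expect the same numbers, and go ahead with E64 to keep each brood together for counting.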